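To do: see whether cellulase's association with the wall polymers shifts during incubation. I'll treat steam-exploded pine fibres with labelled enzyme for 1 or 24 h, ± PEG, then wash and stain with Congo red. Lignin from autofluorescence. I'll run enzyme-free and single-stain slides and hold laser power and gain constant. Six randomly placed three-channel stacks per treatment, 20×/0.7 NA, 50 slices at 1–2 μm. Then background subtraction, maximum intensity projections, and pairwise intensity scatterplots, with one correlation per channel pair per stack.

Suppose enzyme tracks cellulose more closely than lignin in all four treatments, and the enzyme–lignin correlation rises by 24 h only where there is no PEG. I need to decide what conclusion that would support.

Your stacks span roughly 50–100 μm, so I'd first consider what flattening does. Each channel's maximum can come from a different depth, which lets enzyme on one wall pair with lignin on another. That will shift the absolute correlations and probably blur the distinction between polymers. To create your pattern, though, overlap would have to increase with time only without PEG, while also consistently favouring cellulose over lignin. The fibres come from the same material, fields are random and processing is identical, so that is unlikely. Digestion could alter the geometry, but PEG usually promotes digestion, so you would expect at least as much change with it. Recomputing the correlations on the unflattened voxels is an easy confirmation using data you'll already have.

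I'd also consider whether the correlation could rise without any new binding to lignin. Enzyme spreading through a wall containing both polymers, or cellulose removal leaving lignin-rich residue, could do that. Again, both should occur at least as much with PEG, so they explain the selective rise poorly. They do limit how molecular your claim can be, because this objective cannot resolve which of two intermingled polymers an enzyme is touching.

Provided the change over time itself differs between the PEG conditions, you can conclude that cellulase is associated mainly with cellulose-rich regions throughout, that its association with lignin-rich regions increases between 1 and 24 h, and that PEG suppresses this increase. That is consistent with gradual non-productive adsorption to lignin, which PEG blocks. Report it as a shift in spatial association, since the correlations don't give the amount bound or show that hydrolysis improved.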